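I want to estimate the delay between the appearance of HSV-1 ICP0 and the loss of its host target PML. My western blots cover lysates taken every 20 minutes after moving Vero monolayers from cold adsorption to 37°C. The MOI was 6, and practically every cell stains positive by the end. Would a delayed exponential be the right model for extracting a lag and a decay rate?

That fit would confound decay within cells with differences in when they start. Under your conditions, viral expression can begin over roughly three hours, so even abrupt PML loss could look gradual in a lysate. Cold adsorption aligns entry, but much of the variation seems to develop after genomes reach the nucleus.

Collect a tighter series before fitting. After an hour of binding at 4°C and one cold PBS wash, bring the cells quickly to 39°C, start the clock, and maintain that temperature through every harvest. This is the most useful change. Raise the MOI to about 20 as well. Your staining shows that cells eventually become infected, whereas extra virus shortens the gap between the earliest cells and the typical one.

Support comes mostly from a heat-responsive reporter, so compare ICP0 onset by staining at both temperatures. Blot matched 39°C mocks too, since heat can affect host proteins. Some spread will remain in your estimate. If you specifically need the rate at 37°C, stay there and report it as a population rate.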